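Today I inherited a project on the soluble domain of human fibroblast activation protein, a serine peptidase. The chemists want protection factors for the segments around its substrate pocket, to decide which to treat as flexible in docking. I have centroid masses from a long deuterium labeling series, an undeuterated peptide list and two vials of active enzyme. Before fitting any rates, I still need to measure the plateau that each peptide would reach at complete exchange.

Every fit depends on that plateau, so I cannot afford holes in it. One tube of enzyme in deuterated denaturant would be the easy route. Yet a peptidase can cleave itself even in 6 M guanidine, and this one cuts after proline. Proline-containing segments could drop out before I ever inject them.

I will make two preparations. One gets a saturating, tight-binding active-site inhibitor while still folded, with inhibition confirmed by assay. The other gets just the solvent, because a covalent inhibitor could obscure the catalytic peptide, which the chemists particularly need. Both then spend about three hours at 25 °C in 6 M deuterated guanidine plus reductant, with deuterium fraction and workup matched to the series.

I will fit 100 × (m − m0)/(mFD − m0), where m, m0 and mFD are the labeled, undeuterated and plateau masses. Cleavable segments take mFD from the inhibited preparation, and the catalytic peptide takes it from the other, if present. Segments lacking both stay uncorrected.

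I have only thin evidence from a related enzyme. Seeing whether inhibitor restores missing peptides will test it for mine.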